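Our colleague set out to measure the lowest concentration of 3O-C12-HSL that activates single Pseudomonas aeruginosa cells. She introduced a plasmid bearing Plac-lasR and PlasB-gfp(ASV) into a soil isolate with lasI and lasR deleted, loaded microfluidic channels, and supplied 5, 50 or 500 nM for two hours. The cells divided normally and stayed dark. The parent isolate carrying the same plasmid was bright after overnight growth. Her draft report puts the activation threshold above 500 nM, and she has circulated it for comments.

Dark cells arise when receptor is missing, when GFP has not yet accumulated, or when the dose is too low. This experiment cannot separate those causes, and the first deserves most attention. Plac-lasR may yield no detectable activity in P. aeruginosa. The bright parent has chromosomal lasR and therefore does not test the cassette.

She should expose reporter-carrying ΔlasI and double-mutant cells to solvent and to 1 µM signal for roughly six hours. If only ΔlasI lights up, she should withdraw the threshold and continue in that host. Lac promoters do work in some Pseudomonas constructs, and findings are mixed, so this check is needed.

The repeat should follow uninduced exponential cells for six hours or longer, since low doses register late. Tagged GFP can have a half-life of around six hours here, making fluorescence slow to plateau and slower to reset. She should use fresh cells for each dose.

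A logarithmic series from 1 nM to at least 10 µM should establish the plateau before she refines the midpoint. The revised report should give brightness, fraction ON and growth at each concentration.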